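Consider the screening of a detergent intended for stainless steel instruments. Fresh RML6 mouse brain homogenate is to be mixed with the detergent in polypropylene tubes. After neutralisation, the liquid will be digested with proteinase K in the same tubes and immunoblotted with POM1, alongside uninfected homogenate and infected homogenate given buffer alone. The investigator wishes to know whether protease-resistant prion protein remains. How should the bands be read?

Resistant prion protein can survive without changing size when it has been dried onto steel and digested there. In this screen the homogenate stays liquid in plastic tubes, so neither drying nor steel is involved, and the conventional reading applies.

Expect normal prion protein to vanish and the resistant form to leave a core roughly 6–8 kDa smaller than undigested protein. If uninfected homogenate keeps its bands, or the infected buffer control fails to shift, adjust the incomplete digestion and repeat it. With those controls satisfactory, identify resistant protein by its shifted core.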